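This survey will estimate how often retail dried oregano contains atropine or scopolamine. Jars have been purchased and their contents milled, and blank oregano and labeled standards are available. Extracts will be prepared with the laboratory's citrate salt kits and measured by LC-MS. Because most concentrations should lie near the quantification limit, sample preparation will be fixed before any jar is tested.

Prevalence could be underestimated if we soaked the oregano as the kits direct. Water markedly weakens these alkaloids' signals in spiked tea, probably because their protonated forms stay in the discarded aqueous phase. Our default will therefore be to shake 2.5 g of dry herb in 20 mL of acetonitrile alone for 30 minutes before salting. Since that evidence is sparse and may not transfer to oregano, we will also prepare hydrated spiked blanks with equal acetonitrile volumes. We will adopt hydration only if raw peak areas, uncorrected by internal standards, support it.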